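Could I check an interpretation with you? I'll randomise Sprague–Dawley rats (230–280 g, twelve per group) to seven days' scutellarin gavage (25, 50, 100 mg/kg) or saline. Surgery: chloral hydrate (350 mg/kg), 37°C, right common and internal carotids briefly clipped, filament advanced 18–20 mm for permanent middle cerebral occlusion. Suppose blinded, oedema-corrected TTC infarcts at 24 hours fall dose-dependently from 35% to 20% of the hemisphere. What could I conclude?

The obvious reading is that scutellarin pretreatment protects the brain. Going from 35% to 20% of the hemisphere is a relative reduction of about 43%, it follows dose, and randomisation and blinding make bias an unlikely explanation. Oedema correction also means you aren't just measuring less swelling.

What could undo that? I do wonder whether the anaesthetic, neck dissection and carotid clipping could kill tissue themselves, since you have no sham group. To explain your result, they would have to produce an injury covering some 15% of the hemisphere, which the drug then prevented. But Sprague–Dawley rats have good collateral flow through the circle of Willis, and even tying off one common carotid permanently doesn't normally infarct a healthy adult's brain. Brief clipping is a much smaller insult. The dissection stays outside the skull, 350 mg/kg is an ordinary anaesthetic dose of chloral hydrate, and you're holding temperature at 37°C. I'd expect sham brains to stain red with TTC, with essentially no infarct.

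Besides, every group gets the same anaesthetic, dissection and clips, so those steps give no reason for damage to fall as the dose rises. And 35% is about what a filament left blocking the middle cerebral artery should produce, so there's no excess injury to account for. Adding shams would illustrate the baseline without changing your comparison with saline.

So the obvious reading holds. Provided the difference is clear against the scatter among your twelve rats per group, you can conclude that seven days of oral scutellarin pretreatment dose-dependently reduces infarct size 24 hours after permanent middle cerebral artery occlusion, by about 15 percentage points of the hemisphere at 100 mg/kg.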